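"We turned the lights off and the noise stayed, so it isn't the lights." That sounds reasonable in a magnetic resonance suite, but lighting can interfere with weak signals while dark, probably because its drivers still receive power. You have to open the breaker.

Or take fly neurons whose labelling has been genetically repressed. Some glow regardless, probably having too little repressor for their activator, and their branches get mistaken for a neighbour's. Each time, we dismiss a source that we never fully removed.

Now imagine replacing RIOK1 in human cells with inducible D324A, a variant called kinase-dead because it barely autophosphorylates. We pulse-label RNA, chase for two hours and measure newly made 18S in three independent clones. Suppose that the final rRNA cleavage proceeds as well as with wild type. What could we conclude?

The substitution corresponds to the switch or repressor, and cleavage is the signal that persists. Since each particle might need only one ATP, we risk dismissing catalysis while it continues.

And it probably does continue. Structural evidence suggests that this mutant remains on mature subunits holding ADP and a phospho-aspartate, products that a phosphate-release test cannot see. We may conclude that it supports cleavage and that repeated turnover appears unnecessary. Binding and one hydrolysis both remain candidates. To separate them, give stalled particles buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP for an hour, and argue that binding suffices only if the analogue stimulates cleavage.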